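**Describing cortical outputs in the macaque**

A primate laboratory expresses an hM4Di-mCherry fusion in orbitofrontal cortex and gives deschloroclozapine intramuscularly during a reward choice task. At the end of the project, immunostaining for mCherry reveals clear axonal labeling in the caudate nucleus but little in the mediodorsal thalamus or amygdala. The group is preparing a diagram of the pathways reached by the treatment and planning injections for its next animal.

Label the present diagram as receptor distribution, and leave the range of affected pathways open. A fused tag reveals only axons that accumulate enough receptor to detect, even with antibody amplification. A systemic ligand acts on cell bodies, so poorly labeled thalamic or amygdala projections may also lose output. Even "predominantly corticostriatal" could overstate the result.

Evidence for such underlabeling is limited and qualitative, and each construct and species needs its own check. In the next animal, co-express a distinguishable cell-filling reporter such as GFP. Confirm that both labels occupy the same cortical neurons. Then stain matched sections through every candidate target, holding the conditions for each label constant across regions. Mark any territory reached by GFP alone as potentially affected. If both maps favor the caudate, preferential targeting is supported.

Neither map demonstrates inhibition. Calling a target spared requires measuring transmitter release there with and without ligand. Attributing choices to caudate-projecting neurons requires restricting receptor expression to them, for example with a retrograde recombinase vector, and their collaterals would still be exposed.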